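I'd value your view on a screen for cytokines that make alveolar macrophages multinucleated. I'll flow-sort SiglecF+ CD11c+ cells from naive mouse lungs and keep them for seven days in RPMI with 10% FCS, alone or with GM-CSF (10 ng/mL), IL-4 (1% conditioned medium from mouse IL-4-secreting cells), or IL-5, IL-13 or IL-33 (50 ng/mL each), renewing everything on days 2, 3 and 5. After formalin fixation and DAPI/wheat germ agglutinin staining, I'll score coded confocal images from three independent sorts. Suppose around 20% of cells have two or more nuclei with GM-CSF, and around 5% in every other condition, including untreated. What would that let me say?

Your cultures will differ in more than cytokine identity, because GM-CSF also supports alveolar macrophage survival and proliferation. By day seven those wells will probably be denser, and touching cells could be scored as one. To explain the result, though, roughly one in six apparently single cells would have to be misjudged. With wheat germ agglutinin outlines and confocal sections, that is unlikely unless the cells are heavily piled up.

Selective survival also deserves a thought, since cell loss won't be equal across wells. If freshly sorted cells were already 20% multinucleated, GM-CSF might merely preserve them. Naive alveolar macrophages are overwhelmingly mononuclear, however, so 5% is a much more plausible baseline, and proliferation of mononuclear cells would tend to dilute existing multinucleated ones. Scoring a sample just after attachment and recording final cell numbers would document this.

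The IL-4 is the only factor supplied at an undefined concentration, so an inactive batch could give a false negative. Still, supernatants from secreting lines are commonly potent enough at 1%, the species is right, and you replenish it regularly. IL-13, which signals through the shared IL-4 receptor α chain and STAT6, is also negative at a generous dose. Underdosing is therefore an unlikely explanation and would not affect the GM-CSF finding. A quick check of STAT6 phosphorylation or arginase-1 induction would support a firmer statement about IL-4.

You could say that, among the factors tested, GM-CSF alone was sufficient to raise multinucleation about fourfold in cultured naive alveolar macrophages, while the others had no detectable effect individually under these conditions. That leaves open whether they act in combination with GM-CSF, and whether GM-CSF is required in vivo. I would call the outcome multinucleation rather than fusion, because failed cytokinesis in dividing cells could produce the same images. Live imaging or mixing two differently labelled populations would separate those routes.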